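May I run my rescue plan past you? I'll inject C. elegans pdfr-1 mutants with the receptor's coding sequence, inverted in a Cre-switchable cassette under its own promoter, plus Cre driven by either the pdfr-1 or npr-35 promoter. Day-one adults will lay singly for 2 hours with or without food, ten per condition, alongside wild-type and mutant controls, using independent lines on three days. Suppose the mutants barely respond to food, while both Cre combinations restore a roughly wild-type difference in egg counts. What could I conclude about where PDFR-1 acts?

I first wonder whether the cassette could supply receptor without Cre, since that would make both combinations rescue regardless of targeting. Injected DNA forms multicopy, rearranged arrays, so an inverted coding sequence might occasionally be transcribed from a neighbouring promoter. But the intended promoter produces antisense RNA until the cassette flips. Stray transcription would have to yield enough functional receptor, in the relevant cells, to restore nearly normal behaviour across independent lines. I think that is much less likely than ordinary Cre-dependent rescue, and a cassette-only line would check it cheaply.

Next I consider what Cre does beyond marking cells that express it in the adult. Recombination leaves a lasting change, so transient npr-35 promoter activity earlier in development also counts. The receptor still needs the pdfr-1 promoter, which limits how far expression can spread. This could add some cells to those seen with an adult reporter, so it matters for naming a particular neuron but leaves the intersection logic intact.

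Cre can also delete copies between repeated lox sites, and the arrays themselves are mosaic. Both would mainly weaken rescue or make it variable. They would trouble me with a negative result, but they hardly explain a restored response to food.

I would conclude that PDFR-1 expression in cells where the pdfr-1 promoter overlaps with current or earlier npr-35 promoter activity is sufficient to restore food-dependent egg laying. The pdfr-1-driven Cre group shows that the cassette works and that the defect reflects loss of the receptor, while the npr-35 group narrows down a sufficient site of action. That does not establish that the receptor is normally required there, or identify a single responsible cell. To test necessity, I would delete the endogenous gene with the same driver.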